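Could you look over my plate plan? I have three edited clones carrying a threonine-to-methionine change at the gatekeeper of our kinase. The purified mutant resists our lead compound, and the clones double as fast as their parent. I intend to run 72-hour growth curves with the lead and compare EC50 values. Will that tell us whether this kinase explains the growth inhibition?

Measure the mutant's catalytic activity first, and put two more kinase inhibitors on those plates. A gatekeeper change can halve activity while cells keep doubling normally, apparently by relying on another kinase. If your lead also blocks that backup, the expected resistance can disappear or reverse.

Assay phosphorylation of a separate substrate without drug, normalized to enzyme amount. Autophosphorylation and ATP consumption can both hide a defect. If methionine weakens the enzyme, look for a more active resistant substitution.

Next, screen your lead against paralogs and coexpressed pathway kinases to find the likely backup. Plate a selective inhibitor of it, plus a second target inhibitor that spares it and that your mutant resists. Include an unrelated drug to reveal general sensitivity changes.

For each, calculate R = EC50(mutant)/EC50(parent), with confidence intervals from log ratios across independent experiments. Resistance specific to target inhibitors supports your mechanism. Hypersensitivity confined to the lead and backup inhibitor suggests compensation. With a weak allele, R near one settles nothing. Evidence for compensation is limited, so test whether restoring activity removes any hypersensitivity.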